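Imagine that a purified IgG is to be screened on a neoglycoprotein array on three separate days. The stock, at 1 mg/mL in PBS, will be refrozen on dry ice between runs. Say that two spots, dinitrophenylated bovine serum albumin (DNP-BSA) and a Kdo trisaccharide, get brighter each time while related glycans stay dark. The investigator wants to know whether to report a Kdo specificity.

**1. Most people would first run analytical size-exclusion chromatography (SEC). Would a normal trace validate the binding?**

No. IgG frozen in plain PBS can develop convincing false signals while its trace looks unchanged. These signals strengthen with successive cycles, and DNP-BSA and the α2-8, α2-4-linked Kdo trisaccharide are known places for them to appear.

**2. Which experiment would settle the matter?**

Divide fresh antibody into an unfrozen portion, a portion frozen in PBS and a portion frozen with stabilizer. Match the original number of cycles, handle a protein-specific IgG alongside, and array everything at one concentration. Signals found only after plain freezing are artifacts. DNP-BSA alone cannot decide the question, as polyreactive antibodies also bind it.

**3. How should the next batch be stored, and what should be reported?**

Before freezing, add one part 1 M trehalose to four parts antibody, or one part 10% BSA to nine. Either reduces the false binding. Correct the concentration and keep single-use tubes at −80 °C. Leave Kdo out of the report unless clean, unfrozen antibody binds it too.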